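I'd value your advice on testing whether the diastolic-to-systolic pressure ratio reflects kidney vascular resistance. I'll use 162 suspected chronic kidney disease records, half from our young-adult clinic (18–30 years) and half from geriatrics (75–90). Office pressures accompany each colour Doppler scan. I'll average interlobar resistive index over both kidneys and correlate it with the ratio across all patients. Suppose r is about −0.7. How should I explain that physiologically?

Resistive index is one minus the ratio of end-diastolic to peak systolic velocity, so it measures flow pulsatility. Your pressure ratio is one minus pulse pressure over systolic pressure, so an inverse relationship is natural even without any change in renal resistance.

Then I wonder about age. It would have to shift both measurements substantially, and across fifty-odd years it does. As rough figures, your young patients might have a ratio of 0.65 and an index of 0.60, while your older ones, with stiffer aortas and more renal damage, might have 0.53 and 0.75. Two clusters that far apart could produce an r near −0.7 with little relationship inside either.

I'd plot the clinics separately, calculate correlations within each, and adjust for age, clinic, eGFR and heart rate. Any surviving association could still reflect systemic pulsatility transmitted to the kidney.

So I'd explain the pooled result as probably reflecting, in large part, age-related arterial stiffening acting on both measures. It would not establish that the ratio tracks kidney vascular resistance.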